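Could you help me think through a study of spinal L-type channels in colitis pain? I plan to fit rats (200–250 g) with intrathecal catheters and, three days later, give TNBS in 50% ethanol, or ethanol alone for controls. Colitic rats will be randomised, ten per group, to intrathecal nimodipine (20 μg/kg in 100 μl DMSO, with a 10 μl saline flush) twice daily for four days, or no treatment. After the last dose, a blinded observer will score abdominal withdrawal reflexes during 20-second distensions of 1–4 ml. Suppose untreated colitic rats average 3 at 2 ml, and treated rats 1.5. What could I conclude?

A fall from 3 to 1.5 looks like evidence that spinal L-type channels sustain colitis pain. However, only the treated rats receive DMSO, and 100 μl is roughly ten times a usual intrathecal volume, in an animal with only a few hundred microlitres of cerebrospinal fluid. Eight such doses could block conduction or injure the cord and roots, weakening the reflex without any help from nimodipine. Blinding cannot separate these effects.

You could conclude only that the whole injection regimen reduces withdrawal. To credit nimodipine, reformulate it in about 10 μl with much less DMSO, give colitic controls identical vehicle injections and flushes, and check motor function.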